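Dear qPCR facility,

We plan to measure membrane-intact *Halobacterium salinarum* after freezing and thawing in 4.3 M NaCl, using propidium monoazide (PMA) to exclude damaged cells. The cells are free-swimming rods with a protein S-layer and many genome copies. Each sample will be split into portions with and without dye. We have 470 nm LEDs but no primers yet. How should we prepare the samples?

Dear colleagues,

Variable genome copy number is the usual worry, but it largely cancels because you compare portions of one sample.

We would look instead at what lies between the dye and the DNA. Material that a reagent penetrates badly responds weakly, however much target it holds. In whole flatworms, for instance, RNA probes leave deep cells dim, and a clearing solution brightens them, perhaps by extracting lipid and opening the tissue.

Your S-layer apparently restricts PMA even after a cell dies, and brine separately makes the dye less effective. Some dead cells would be counted as intact, making freezing seem gentler than it is.

The layer can be taken apart without sacrificing the live signal. Resuspend gently in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose, going no lower in salt. Add EDTA to 5 mM and check after ten minutes that live rods have rounded. Split, give one half 50 µM PMA, and keep both dark for ten minutes before illuminating for forty on ice.

Order primers spanning about 580 bp. Killed cells should then shift by over ten cycles, whereas 100 bp gives only about three. Confirm that live controls scarcely shift, and since thawed survivors may be fragile, compare with colony counts taken before EDTA.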